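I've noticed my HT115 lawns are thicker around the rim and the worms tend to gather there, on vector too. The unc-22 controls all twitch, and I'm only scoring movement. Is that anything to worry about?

No, that's normal. Bacteria collect at the rim as the drop dries and grow better there, and worms like the thicker food. You see it on vector too, and your twitching unc-22 controls show that the feeding is working.

Carry on as you are. Worms move more slowly in thick food, so just score them in the same way across conditions. If you're measuring speed or body bends, move them to an unseeded plate and let them settle for a minute or so first.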